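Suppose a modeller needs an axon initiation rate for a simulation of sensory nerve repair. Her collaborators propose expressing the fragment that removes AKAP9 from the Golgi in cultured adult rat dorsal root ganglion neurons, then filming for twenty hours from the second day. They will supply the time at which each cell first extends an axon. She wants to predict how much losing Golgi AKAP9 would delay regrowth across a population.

An axonless neuron can leave the waiting pool by initiating, at rate k, or by dying, at rate d. With constant rates, the fraction that initiates by time t is

F = [k/(k + d)] × [1 − exp(−(k + d)t)].

Raising d lowers F even when k is unchanged. The fragment does reduce long-term viability in these neurons, so a fit to F alone would give the simulation a falsely low rate.

Deaths must therefore be logged separately, and k estimated from blind scoring as

k = initiations ÷ total hours spent alive and axonless.

This still cannot correct for sick cells that linger, so the experiment must change too. Start with CRISPR knockout of AKAP9 against a non-targeting guide at equal DNA, and verify depletion during the filmed period by AKAP9 and GM130 staining.

Knockout is not proven to lower d. The harm might stem from losing Golgi AKAP9 itself and merely arrive later. Track marked neurons from 24 hours until a day after filming, and use k only if survival matches controls, controls grow axons and an independent guide agrees.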